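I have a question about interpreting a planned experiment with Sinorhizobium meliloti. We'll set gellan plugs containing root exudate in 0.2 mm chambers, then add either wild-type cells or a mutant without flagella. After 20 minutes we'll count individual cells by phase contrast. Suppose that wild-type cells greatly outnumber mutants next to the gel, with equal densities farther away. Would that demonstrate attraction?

Exudate autofluorescence is what people usually ask about, but it won't affect phase-contrast counts. Look instead at whether both populations can reach the counting zone. A suspension added around a solid probably doesn't sweep away the liquid clinging to it, leaving a moat that swimmers cross readily and passive cells barely penetrate.

Your excess could therefore reflect missing mutants, and you would be calling ordinary swimming attraction. Non-swimming E. coli can leave just such an empty band beside agarose. For your organism and gel it remains a suspicion, but enough of one that this result wouldn't prove your case.

Load the mutant around exudate-free gellan and look for a gap followed by a plateau. If loading is responsible, the gap should be immediate, shared by inert cell-sized beads, and accessible to wild type. Base the attraction claim on swimming controls: wild type with buffer plugs and, if available, a normally swimming mutant that doesn't sense the exudate. Image about four plugs per condition at 20 minutes, count in 10 µm bands from the gel edge, and claim attraction only where plateau-normalised density exceeds that of the non-responding swimmers.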